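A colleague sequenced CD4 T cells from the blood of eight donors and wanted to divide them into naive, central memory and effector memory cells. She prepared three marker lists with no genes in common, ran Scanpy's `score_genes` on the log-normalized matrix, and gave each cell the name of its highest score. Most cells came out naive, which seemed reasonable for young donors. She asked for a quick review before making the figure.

Rescore with Adjusted Neighborhood Scoring (ANS) before using these labels. `score_genes` draws controls from 25 expression bins, and the top bin is so wide that abundant markers are often compared with genes far above or below them. Each list acquires its own offset, which can outweigh the small differences between T cell states. Having no shared genes does not prevent this.

Pool the CD4 cells from all donors and sort genes by mean log-normalized expression. Drop markers among the top 50, which cannot be matched. For each list, remove its genes from the ordering, then give each marker the window of 100 consecutive genes whose average is closest to its own mean. In each cell, subtract the window's mean expression from the marker's expression and average over markers. The highest score gives the label.

Confirm that each score averages near zero, and plot the scores within independently identified groups. The naive majority may be real, but suspect an offset if that list wins in every group.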